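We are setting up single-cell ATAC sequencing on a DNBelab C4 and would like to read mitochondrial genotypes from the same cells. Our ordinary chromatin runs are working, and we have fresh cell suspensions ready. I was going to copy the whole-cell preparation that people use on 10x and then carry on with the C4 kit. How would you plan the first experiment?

Replace that preparation's formaldehyde with methanol. Give washed cells 10 minutes on ice in 1 mL of precooled absolute methanol, rinse with cold PBS, permeabilize in 0.1% NP-40 buffer, then wash and tagment. On your instrument, formaldehyde tends to leave less than a fifth of fragments mitochondrial, whereas methanol can deliver half or more with cleaner signal at transcription start sites. Crosslinks may be interfering with droplet PCR. The evidence is still slim, so split one sample between the fixatives and compare both measures before paying for deep sequencing.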